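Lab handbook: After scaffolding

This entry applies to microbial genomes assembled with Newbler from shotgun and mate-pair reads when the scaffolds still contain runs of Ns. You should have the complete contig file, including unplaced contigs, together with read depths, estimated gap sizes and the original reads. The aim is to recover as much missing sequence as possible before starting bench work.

1. Divide each contig's depth by single-copy depth. This identifies repeats that may fill several gaps.

2. Query all contigs with 1,000 bases from each gap edge, using BLASTN on both strands. Neighbours can share hundreds of bases, so concatenation is unsafe.

3. Keep correctly oriented local matches entering the gap, provisionally above 95% identity and below an E-value of 1e-10, even when a repeat's tip disagrees. That tip often belongs to one copy's surroundings, so insisting on full overlaps loses the other placements.

4. Inspect each tip, because no length cutoff is established. A match beside another gap supports the join.

5. Extend until the sides meet, allowing repeats to be reused, since they occur more than once.

6. Remove disagreeing tips in favour of unique flanks before making a consensus, and count overlaps once. Otherwise you introduce misplaced or doubled DNA.

7. Test an insertion before accepting a direct join, because target-site duplications can mimic one.

8. Check lengths and remap pairs to expose faulty fills. Reserve PCR for unresolved gaps, including ribosomal operons and unsequenced regions.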